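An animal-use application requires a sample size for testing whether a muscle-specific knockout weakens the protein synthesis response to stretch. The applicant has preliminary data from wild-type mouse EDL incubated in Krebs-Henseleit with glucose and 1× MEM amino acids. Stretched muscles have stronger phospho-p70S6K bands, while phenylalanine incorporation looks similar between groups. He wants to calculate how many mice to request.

**1. Which of his measurements should enter the power calculation?**

Neither should. This buffer can mask the synthesis increase while leaving signaling responsive. The incorporation difference would demand an enormous cohort, and the phosphorylation difference describes another endpoint. Without a wild-type synthesis response, he cannot detect its loss in knockouts.

**2. How does he obtain usable numbers?**

He repeats the pilot in high-glucose DMEM (25 mM), including signaling controls. He applies intermittent 15% stretch for 90 minutes, labeling stretched and resting muscles over the final 30 with 10 µCi/mL ³H-phenylalanine in 2.7 mM phenylalanine. Synthesis equals (cpm/mg protein)/(medium cpm/nmol phenylalanine × 0.5 h). Once it clearly rises, he uses that increase and its variance to power the genotype-by-stretch interaction for the smallest loss worth detecting.

**3. Could extra leucine or extra mice save the original design?**

Neither is dependable. Why DMEM works remains unresolved. The evidence is sparse enough that a slight effect in buffer may exist, but changing medium should come before spending animals to find it.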